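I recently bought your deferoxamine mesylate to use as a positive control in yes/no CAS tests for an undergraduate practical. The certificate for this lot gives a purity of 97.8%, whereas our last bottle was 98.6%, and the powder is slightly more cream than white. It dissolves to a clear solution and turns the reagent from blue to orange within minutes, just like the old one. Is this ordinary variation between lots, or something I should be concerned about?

That is ordinary variation between lots, and the new bottle is fine for your practical. Deferoxamine mesylate is normally white to off-white, and a purity difference of 0.8 percentage points is far too small to affect a yes/no CAS test. The clear solution and prompt change from blue to orange show that it is doing its job.

Use it at the same concentration as before, with no correction for purity. Keep the powder tightly closed and stored as the label directs, and let the bottle reach room temperature before opening. Solutions keep less well than the powder, so make them fresh for the class or freeze single-use aliquots.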